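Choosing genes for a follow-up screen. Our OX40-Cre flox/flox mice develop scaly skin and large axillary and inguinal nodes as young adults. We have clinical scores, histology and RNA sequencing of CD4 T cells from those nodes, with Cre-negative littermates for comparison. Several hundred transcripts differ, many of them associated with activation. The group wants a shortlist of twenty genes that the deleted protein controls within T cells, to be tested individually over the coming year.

Do not rank the present list yet. OX40-Cre also recombines widely in normal epidermis and hair follicles, and diseased skin can activate even wild-type T cells. The signature could be a response to mutant keratinocytes.

1. Breed donors with a single, maternally inherited Cre copy and a Rosa26 reporter. Recombination is frequent in the male germline.
2. Section skin from healthy Cre-positive animals and look for the reporter. OX40 staining can be negative in recombined skin.
3. Quantify deletion in sorted keratinocytes and T cells. The warning rests on reporter imaging and one floxed gene, and our allele may behave differently. Intact mice may suffice if it is spared in keratinocytes.
4. Keep mice whose ear clips show deleted and floxed bands without a wild-type band. Epidermis probably supplies the first and dermis and cartilage the second. Test sorted B cells and Cre-negative littermates for inherited deletion.
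5. Transplant Cre-positive flox/flox marrow, or Cre-positive marrow with wild-type target alleles, into irradiated, congenically marked, Cre-negative hosts. This step matters most, because it gives both groups genetically normal skin. Confirm chimerism after eight to twelve weeks.
6. Use Rag-deficient hosts if surviving host T cells could hide the effect. To exclude other marrow lineages, transfer purified T cells, in large numbers to limit lymphopenia-driven activation.
7. Put wild-type marrow into mutant and control hosts. Transcripts that change in these donor T cells reveal what the mutant environment induces by itself.
8. Inspect mesenteric nodes and spleen, since enlargement confined to skin-draining nodes suggests a cutaneous cause. Disease that persists on a Rag-deficient background does not require T cells.
9. Sequence matched subsets of sorted donor T cells, and choose the twenty genes from changes that follow donor genotype. Set aside those that follow only the host, or the screen may spend a year on bystander inflammation.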